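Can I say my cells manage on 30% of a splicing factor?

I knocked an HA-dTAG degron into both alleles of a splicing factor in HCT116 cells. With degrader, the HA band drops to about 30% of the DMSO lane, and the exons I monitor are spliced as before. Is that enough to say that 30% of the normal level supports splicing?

Not yet, because the knock-in may have changed the starting level. Were it tripled, your treated cells would still hold 90% of normal.

Blot unedited and edited cells, each with DMSO and degrader, using an antibody against the factor itself, since HA cannot detect the unedited protein. Normalise for loading, then divide the treated knock-in signal by the DMSO parental signal. That is your fraction of normal. Compare splicing across all four conditions too. If the fraction is near one, you need deeper degradation before concluding anything about how much the cells require.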